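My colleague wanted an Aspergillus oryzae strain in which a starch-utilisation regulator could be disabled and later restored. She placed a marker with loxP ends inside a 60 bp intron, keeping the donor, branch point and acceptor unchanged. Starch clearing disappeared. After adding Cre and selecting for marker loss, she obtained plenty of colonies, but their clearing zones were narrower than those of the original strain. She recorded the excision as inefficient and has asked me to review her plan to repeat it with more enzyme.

Hiding a cassette in an intron is standard practice, but it assumes that splicing will dispose of the leftover loxP. In an intron this short, the scar can substantially reduce function despite unchanged splice signals. Her narrow zones may therefore come from complete excisants, which more Cre cannot improve.

She should genotype first, using two primers outside the insertion and one within it. A lone product of native size plus the scar means excision worked. An accompanying cassette band suggests mixed nuclei and calls for purification.

If clean excisants still clear starch poorly, I recommend remaking the strain with the insertion about 7 bp ahead of a reliable start codon. She should delete nothing, minimise cloning leftovers and orient the scar to avoid an added start codon. The cassette can inactivate the gene there as well, and recovery can be close to normal.

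Reports from different groups are mixed and the evidence is modest. She should confirm the loss of clearing, then compare its onset and extent in several new excisants, the parent and wild type, all inoculated equally.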